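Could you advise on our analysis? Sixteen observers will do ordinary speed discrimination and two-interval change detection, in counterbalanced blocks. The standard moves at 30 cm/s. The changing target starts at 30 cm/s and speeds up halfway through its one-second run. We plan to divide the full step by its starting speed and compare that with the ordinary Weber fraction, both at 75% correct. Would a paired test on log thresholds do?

Practice is the usual worry, but counterbalancing spreads it over both tasks.

What I checked was your scoring of a change within a stimulus against a difference between stimuli. That exaggerates a threshold when people can answer from a smaller gap than the one recorded. A step from V − d to V + d, for instance, is scored as 2d although it ends only d above the standard. Equal sensitivity then looks 1.4 to 2 times worse, and more after division by the starting speed.

Your step begins at the standard, so there is no such gap. The comparable measure is (end speed − standard)/standard, and for a step from 30 to 36 that is 6/30, exactly what your formula gives. Keep your scoring, run the paired test, and report the threshold ratio with its confidence interval.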